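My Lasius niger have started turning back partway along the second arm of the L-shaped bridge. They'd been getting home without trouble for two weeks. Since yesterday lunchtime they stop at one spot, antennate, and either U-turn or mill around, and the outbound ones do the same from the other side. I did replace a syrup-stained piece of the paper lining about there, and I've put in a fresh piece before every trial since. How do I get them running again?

You almost certainly removed the pheromone trail with the stained paper, and each fresh piece recreates the gap. Put one piece in and leave it.

- Lay it flush, using gloves or forceps, and let the ants forage freely on 1 M sucrose. Traffic usually recovers within an hour or so.
- If they stall, put a drop just beyond the gap, then move it stepwise back to the feeder.
- If they still balk, the new paper may smell different, so try the original stock.

Resume trials once they cross without pausing, and flag those run since yesterday lunchtime. For future spills, keep a spare strip on the bridge so you have a ready-marked replacement, and stand the feeder on foil.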